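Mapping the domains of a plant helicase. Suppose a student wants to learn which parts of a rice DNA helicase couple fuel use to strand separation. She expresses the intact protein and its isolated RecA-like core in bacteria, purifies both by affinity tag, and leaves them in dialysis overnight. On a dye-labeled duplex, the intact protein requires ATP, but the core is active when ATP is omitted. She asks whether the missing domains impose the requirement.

Most workers would begin by hunting for a nuclease or testing for passive melting. Both approaches assume that omitting ATP leaves the reaction free of it. Yet a core may arrive with nucleotide still bound, even when the intact protein has shed its own. With enzyme in excess, one nucleotide per subunit can far outnumber the duplexes.

The better starting point is to measure each protein's A260/A280 against its dialysis buffer. Clean protein lies near 0.6, while a value approaching 1 suggests nucleotide or nucleic acid. Dialyze part of the core further until its ratio stabilizes around 0.6, and confirm its integrity by SDS-PAGE.

The decisive experiment compares treated and untreated core at equal concentrations, with and without ATP. If treatment makes the core dependent on ATP, retained nucleotide is the likely cause. If ATP cannot revive it, suspect damage. Only persistent activity moves nucleases and melting to the front.

How widely such retention occurs is unknown, and absorbance is indirect evidence, so each new construct needs its own test.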